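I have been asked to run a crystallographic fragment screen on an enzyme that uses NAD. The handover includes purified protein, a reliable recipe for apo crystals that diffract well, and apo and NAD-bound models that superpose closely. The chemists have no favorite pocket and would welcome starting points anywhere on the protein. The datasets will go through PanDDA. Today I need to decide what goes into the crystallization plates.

The usual choice would be apo crystals, to keep every pocket open, but loops that normally grip NAD may then settle differently in each crystal. PanDDA flags departures from the average density, so those loops could bury my ligands under false events. Sharp diffraction and a matching fold would not protect me.

Nobody needs the NAD pocket, and its ligands would probably be unselective anyway. I will compare the models there for missing residues, weak density and high B-factors. If NAD orders that region, or I cannot tell, I will co-crystallize with it.

That means adding 5 mM NAD before setting drops, with no substrate or inhibitor. I want L/(L + Kd) above 0.95, where L is free NAD in the drop. A mock soak will show whether cofactor density and loop order survive, and I will supplement the soak if occupancy falls.

Before committing the library, I will analyze about 40 solvent-only crystals and a few fragment soaks. If events keep landing on the same loops, I will complete the model, then reconsider the protein state if they remain.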